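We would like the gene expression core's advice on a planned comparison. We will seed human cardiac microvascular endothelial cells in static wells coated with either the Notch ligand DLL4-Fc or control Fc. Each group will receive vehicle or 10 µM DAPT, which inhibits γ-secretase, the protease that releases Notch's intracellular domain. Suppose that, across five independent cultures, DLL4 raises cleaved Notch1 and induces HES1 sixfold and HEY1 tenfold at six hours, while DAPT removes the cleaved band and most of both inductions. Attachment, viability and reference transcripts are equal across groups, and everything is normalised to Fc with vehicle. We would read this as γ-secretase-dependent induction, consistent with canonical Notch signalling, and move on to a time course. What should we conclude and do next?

Your reading follows the expected chain from ligand to receptor cleavage to target transcripts, so let us see whether any alternative explains the same observations.

Could the coating simply change how many cells attach, or how healthy they are? Attachment and viability are equal, and control Fc accounts for the tag and for having protein on the surface. Could DAPT be depressing transcription generally? Stable reference transcripts and viability argue against that, while the loss of cleaved Notch1 shows that the drug reached its intended target. A chance result is also hard to credit with sixfold and tenfold effects across five independent cultures.

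Endothelial cells are known to signal to one another through their own Notch ligands, so DAPT might lower the baseline as well as the induced expression. However, you already have Fc with DAPT, and normalising everything to one reference group preserves that comparison. The small remaining induction is no contradiction either, since inhibition need not be complete for a band to fall below detection, and HES1 has other inputs.

It is true that γ-secretase cuts other proteins, including other Notch receptors. That would matter if you claimed that Notch1 alone was responsible. You claim dependence on γ-secretase and consistency with canonical signalling, and a defined Notch ligand, the cleaved receptor and two established targets support exactly that. Likewise, static wells lack the shear these cells meet in the heart, but all groups share that condition and your conclusion concerns the response in culture.

None of these alternatives gives me a reason to delay or add an experiment. I am confident that DLL4 induces HES1 and HEY1 here in a largely γ-secretase-dependent manner, consistent with canonical Notch signalling. Go ahead with the time course as planned.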